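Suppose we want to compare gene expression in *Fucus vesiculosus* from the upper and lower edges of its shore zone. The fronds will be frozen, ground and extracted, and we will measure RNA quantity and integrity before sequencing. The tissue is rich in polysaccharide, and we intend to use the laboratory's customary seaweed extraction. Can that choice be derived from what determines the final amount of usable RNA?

Usable RNA equals the amount in the tissue, multiplied by the fraction recovered, multiplied by the fraction left intact. The starting amount is fixed, so the two fractions determine the choice.

In the agar-producing reds *Gelidium vagum* and *Gracilariopsis longissima*, both favour guanidine lysis and a silica column over customary CTAB. However, *Fucus* is a brown seaweed, in which CTAB recovers more RNA than columns and gives better integrity. With both fractions larger, their product is larger too. We therefore proceed with phenol-free CTAB and lithium chloride precipitation, followed by DNase.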